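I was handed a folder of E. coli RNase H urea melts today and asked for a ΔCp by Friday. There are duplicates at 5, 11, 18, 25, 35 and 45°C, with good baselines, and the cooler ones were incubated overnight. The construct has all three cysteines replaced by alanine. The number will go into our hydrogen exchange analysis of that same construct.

A rushed answer that discarded the 5 and 11°C melts on seeing the protein's name would be needlessly imprecise. I do remember that wild-type RNase H shows a leveling of apparent ΔG under 15°C, which drags ΔCp downward. But that requires a particular cysteine, and this construct has none. It follows the normal curve, and nobody is using it as a stand-in for wild type. Its cold melts are some of my best information about curvature.

So I'll put all twelve values into ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], converting to kelvin and solving for ΔCp, the peak temperature Ts and the enthalpy there, ΔHs. Six temperatures are enough for my customary look at the residuals to mean something. I have no reversible thermal scan, so I won't add a melting point.

For the error bar, I'll resample the duplicates within each temperature and refit. Then I'll send the value for the full 5–45°C range, labeled with the construct it belongs to.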